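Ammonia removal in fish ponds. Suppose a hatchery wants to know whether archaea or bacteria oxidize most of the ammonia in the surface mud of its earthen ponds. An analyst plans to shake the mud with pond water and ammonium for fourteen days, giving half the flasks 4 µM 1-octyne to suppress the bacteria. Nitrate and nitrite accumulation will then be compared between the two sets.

In shallow stream sediment slurries, bacterial ammonia oxidizers grow through this dose, so crediting archaea with the remaining nitrate exaggerates their role. Whether pond mud behaves likewise is not established, so count bacterial amoA genes by qPCR in both sets on the first and last days. Growth confined to the uninhibited flasks supports the ordinary subtraction, with complete ammonia oxidizers left unresolved. No growth in either set calls for a longer incubation. If genes multiply and nitrate accumulates despite the inhibitor, give the hatchery the result as "octyne-resistant nitrification" without assigning it to archaea.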